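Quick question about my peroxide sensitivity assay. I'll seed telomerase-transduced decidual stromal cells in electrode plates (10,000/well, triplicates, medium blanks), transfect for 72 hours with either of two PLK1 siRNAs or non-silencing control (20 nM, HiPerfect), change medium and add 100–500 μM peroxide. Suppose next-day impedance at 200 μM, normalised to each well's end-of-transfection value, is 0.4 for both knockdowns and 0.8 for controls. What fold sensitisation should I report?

Impedance tracks how much of the electrode is covered by attached, spread cells, so it rises with growth and falls when cells round up or die. Dividing by the end-of-transfection value corrects for how many cells each well had at that moment. It doesn't correct for where that well was already heading.

That makes me wonder what PLK1 knockdown does on its own. PLK1 is needed to get through mitosis, and dividing cells that lose it tend to arrest, round up and often die. For that to be harmless here, knockdown and control wells would have to follow about the same course over the next day without peroxide. Your telomerase-transduced cells can keep dividing, they get fresh medium, and the knockdown should still be working between 72 and 96 hours, so I can't assume that. Agreement between two siRNAs doesn't help, because both would share this on-target effect.

Could it be large enough? Suppose untreated controls would rise to 1.4 while untreated knockdowns slip to 0.7. Peroxide would then leave 0.8/1.4 and 0.4/0.7, both 57%, with no sensitisation at all. If both would have stayed at 1.0, as confluent or fully decidualised cells might, the same readings would mean a real loss of 60% against 20%. Your series starts at 100 μM, and the medium blanks have no cells, so neither supplies that baseline. The slopes before peroxide would give a clue, though they wouldn't settle it.

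So I wouldn't report a fold sensitisation yet, only that normalised impedance was half the control value at 200 μM. Add peroxide-free wells for each siRNA, including the control, with the same medium change. Express each dose relative to its own untreated wells, fit the curves, and report the control IC50 divided by each knockdown IC50.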